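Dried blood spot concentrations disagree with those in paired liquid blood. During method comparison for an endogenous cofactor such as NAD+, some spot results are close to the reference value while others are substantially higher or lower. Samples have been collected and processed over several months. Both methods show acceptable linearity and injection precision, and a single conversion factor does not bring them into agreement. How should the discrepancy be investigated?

Start with sample history, since variable handling best explains errors in both directions. Plot the spot-to-liquid ratio against processing delay, card and eluate storage times, batch and haematocrit, then test in this order:

1. Check stability in both sample types. NAD+ can fall during drying, card storage or thawing, yet rise in water eluates even at −20 °C, probably through surviving enzymes. Compare immediate and delayed processing for each stage, accepting 85 to 115%. Prefer guanidinium-coated cards, quench eluates promptly with two volumes of acetonitrile, and store at −80 °C.
2. Assess haematocrit and spot size by comparing punches with whole, measured 10 µL spots. Adopt whole spots if they agree better.
3. Examine recovery and matrix effects by re-extracting punches and spiking extracts. Use labelled NAD+ and strengthen extraction if needed.

Then repeat the comparison with fresh pairs using Bland-Altman analysis. If disagreement persists, use immediately quenched liquid blood.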